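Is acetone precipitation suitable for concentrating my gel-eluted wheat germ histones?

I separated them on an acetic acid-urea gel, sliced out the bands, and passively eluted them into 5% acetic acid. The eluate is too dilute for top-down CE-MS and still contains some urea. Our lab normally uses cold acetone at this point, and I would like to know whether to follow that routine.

Best answer: Yes, use your normal acetone precipitation. Add eight to ten volumes of cold acetone, leave overnight at −20 °C, spin, wash and air-dry, then check recovery on a gel as usual.

The time to switch to 25% trichloroacetic acid is when histones are eluted into basic SDS buffer. There, acetone can cost you the H1 signal and add +98 Da peaks, the latter probably through base-driven condensation. Your eluate is in acetic acid and comes from a gel without SDS, so those conditions are absent.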